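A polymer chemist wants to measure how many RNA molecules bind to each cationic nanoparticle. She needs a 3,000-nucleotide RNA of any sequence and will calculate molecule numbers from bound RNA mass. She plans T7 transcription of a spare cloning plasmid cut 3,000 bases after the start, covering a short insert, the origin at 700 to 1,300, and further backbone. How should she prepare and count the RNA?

Molecule number equals mass divided by mean molecular mass, so the count depends on where transcripts end. Run-off molecules have length L. However, T7 transcripts can also end inside a replication origin, at length S. If a fraction f does so:

Mean length = (1 − f)L + fS.

Calculated count / true count = 1 − f + fS/L.

On a pJET1.2 derivative cut past the origin, f is roughly one half at 37 °C. Her plasmid needs its own check, but that fraction with S near 1,000 would make her stock count a third too low.

The check follows from the geometry: moving the cut changes L while leaving S fixed, until the cut precedes the origin. She should transcribe templates cut just before it and at two sites beyond, then compare DNase-treated RNA on a denaturing gel. A shared band of 700 to 1,300 nucleotides, replaced by a slightly shorter run-off with the early cut, implicates the origin.

With run-off alone, she can use L. Otherwise, she should first try a longer insert or an origin-free template and check that RNA too, gel-purifying the full-length product if redesign is impossible.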